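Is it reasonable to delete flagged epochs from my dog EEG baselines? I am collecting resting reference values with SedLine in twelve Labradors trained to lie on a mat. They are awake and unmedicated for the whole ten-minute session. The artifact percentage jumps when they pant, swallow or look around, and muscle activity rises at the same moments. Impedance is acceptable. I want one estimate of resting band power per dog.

Yes, remove those epochs and calculate band power from what remains. Flags that coincide with visible movement and rising muscle activity indicate ordinary contamination, and leaving it in would distort your spectra.

The time to hesitate is during very deep anesthesia. SedLine can then label a nearly flat, suppressed trace as artifact, although it does not always do so, and you would need to check the waveform, suppression ratio and muscle activity before discarding anything. Your Labradors are awake and have received no drugs, so anesthetic suppression cannot be behind these flags.

Choose one rejection threshold in advance and use it for every dog. Skim the surviving EEG for blinks and muscle bursts that the monitor missed, and remove those too. Compute a power spectrum for each clean epoch, average the spectra within each dog, and sum the power across each band. State how many minutes each dog contributed, and repeat any session that leaves too little quiet recording.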